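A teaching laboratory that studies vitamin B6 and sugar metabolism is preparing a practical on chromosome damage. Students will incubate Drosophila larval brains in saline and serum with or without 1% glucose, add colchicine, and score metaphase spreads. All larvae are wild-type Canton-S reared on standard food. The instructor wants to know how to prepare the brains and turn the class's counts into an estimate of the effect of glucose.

An aberration can be scored only when a cell's condensed chromosomes are spread clearly enough to inspect. Colchicine provides such cells by depolymerizing spindles and holding dividing cells in metaphase. A common protocol gives comparable arrest as long as both groups respond to the drug.

That condition fails in pyridoxal kinase mutant brains exposed to 1% glucose, where some two-fifths of mitotic cells retain spindles. For those brains, 1.7 mM tyrosine throughout the incubation removes about half the resistance and seems to spare the breakage, whereas pyridoxal phosphate reduces both. These larvae, though, are wild type on ordinary food, and wild-type brains lose their spindles even with glucose present. The standard arrest is therefore appropriate, and no supplement is needed.

The calculation follows directly. If a brain provides M metaphases containing A aberrations, then A / M estimates the aberrations per cell, and 100 × A / M gives the rate per 100 cells. Cells from one brain share an animal and a preparation, so the brain is the unit of replication.

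1. Prepare 0.7% NaCl with 10% fetal bovine serum, and add 1% glucose to half of it.
2. Incubate at least eight brains per condition in 2 mL at 25°C.
3. At 2.5 hours, add colchicine to 10 µM and leave the dishes for 90 minutes more.
4. Apply the hypotonic treatment, fix the brains, and make stained squashes.
5. Score toward 800 metaphases per condition, noting any anaphases as a routine check on the colchicine.
6. Calculate each brain's rate, then report the difference between the condition means with its uncertainty.

Expect only about one aberration in 200 cells in either medium. Many brains will show none, so students should not read a difference of one or two breaks as an effect of glucose.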